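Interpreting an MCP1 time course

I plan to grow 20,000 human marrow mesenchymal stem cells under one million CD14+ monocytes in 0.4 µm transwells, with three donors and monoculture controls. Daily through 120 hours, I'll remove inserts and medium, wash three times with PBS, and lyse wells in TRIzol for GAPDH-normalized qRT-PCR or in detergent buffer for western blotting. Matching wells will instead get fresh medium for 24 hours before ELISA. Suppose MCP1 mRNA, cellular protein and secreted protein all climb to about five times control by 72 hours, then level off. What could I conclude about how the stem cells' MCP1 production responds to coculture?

My first question is whose MCP1 I would be measuring, since monocytes can make plenty of it and start out fifty times as numerous as the stem cells. They would have to reach the lower well in appreciable numbers to contaminate the lysates, though, and 0.4 µm pores effectively prevent that. Their secreted MCP1 does cross, and some could stick to the matrix or be taken up. After three washes, that might contribute a little protein, but it can't explain a fivefold rise in mRNA with matching release into fresh medium.

Next I wonder about the denominators. Coculture could alter GAPDH expression, and extra stem cells would raise the ELISA signal per well. To create this whole result, however, GAPDH would have to fall about fivefold while cell number rose about fivefold, and an equally loaded western would still need explaining. Modest shifts could change the exact ratio, but the agreement among three readouts makes an artefact unlikely.

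Then I think about what the plateau means. The mRNA and cellular protein are snapshots, and each ELISA covers a fresh 24-hour collection, so I'm not looking at a cumulative total that has stopped growing. A flat line means that production continues at an elevated rate. It doesn't tell me that the cells have reached their maximum capacity, because the monocyte stimulus could also level off as the culture ages.

I would conclude that coculture raises the stem cells' own MCP1 expression and secretion about fivefold, building over three days and staying elevated through day five, without requiring direct contact. The matching increases suggest that greater mRNA abundance largely drives the response, although they don't distinguish faster transcription from slower decay or identify the diffusible signal. Because the ELISA medium is collected after the inserts come out, I could also say that increased secretion persists into the day after monocyte removal.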